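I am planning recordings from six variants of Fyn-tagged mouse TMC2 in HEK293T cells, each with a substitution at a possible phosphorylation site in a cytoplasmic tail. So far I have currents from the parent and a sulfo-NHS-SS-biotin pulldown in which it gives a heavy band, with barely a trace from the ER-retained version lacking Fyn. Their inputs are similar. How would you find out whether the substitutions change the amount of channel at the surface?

Most people would extend the biotinylation to all six variants, and that is the right choice here. It becomes unreliable when a construct offers too few reactive extracellular lysines, as is suspected for mouse TMC1, or when variants alter access to them. Your exact parent labels far above its retained control, and your changes are on the cytoplasmic side. Labeling efficiency should therefore be comparable across the panel.

1. Transfect the variants, the parent and the retained version side by side, with matched DNA amounts and cell densities. Add a parent dish that will receive no biotin, to reveal nonspecific binding to the beads.
2. At the time after transfection when you would normally record, wash gently with ice-cold PBS containing calcium and magnesium.
3. Apply freshly dissolved sulfo-NHS-SS-biotin in amine-free buffer, using the conditions that already worked. A typical treatment is 0.5 mg/mL for 30 minutes on ice.
4. Quench with 100 mM glycine in cold PBS, wash, and lyse with protease inhibitors. Clear the lysates and save a measured portion of each as input.
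5. Incubate equal amounts of protein with excess streptavidin beads. Wash thoroughly and elute in reducing sample buffer. Avoid boiling, which can aggregate multipass proteins.
6. Blot inputs and eluates within the linear range of detection. Probe for TMC2, for Na/K-ATPase to check recovery, and for a cytosolic protein such as GAPDH to check leakage.
7. Express each eluate band, normalized to Na/K-ATPase, relative to the parent to compare surface amounts. Also calculate eluate over input, which helps distinguish altered delivery from altered expression.
8. Repeat with independent transfections, and regard variants as equivalent when their differences fall within the replicate scatter.

You can choose variants for recording from these blots. Keep any coexpressed TMIE constant when you patch, since it can raise currents severalfold with little change in surface levels.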